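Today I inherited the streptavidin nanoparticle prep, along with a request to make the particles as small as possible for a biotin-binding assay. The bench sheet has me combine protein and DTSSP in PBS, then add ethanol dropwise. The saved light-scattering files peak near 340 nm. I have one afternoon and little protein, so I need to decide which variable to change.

My instinct is to add more DTSSP to stop growth sooner, but during desolvation it can enlarge particles, probably by bridging crowded clusters. So I will add four volumes of ethanol with no crosslinker present, pellet, and sonicate into PBS. Then I will fix with 5 mM DTSSP for an hour at 4 °C and quench with Tris. I cannot assume streptavidin follows this pattern, so I will size an old-recipe batch alongside it in PBS and check recovery in case the unfixed cores dissolve.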